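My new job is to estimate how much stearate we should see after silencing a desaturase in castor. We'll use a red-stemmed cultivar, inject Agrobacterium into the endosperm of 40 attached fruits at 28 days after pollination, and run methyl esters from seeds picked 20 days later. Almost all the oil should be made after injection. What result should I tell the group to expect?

Before predicting a composition, I should ask whether there will be a sample. We'd be injuring something immature and then needing weeks of growth from it. Getting in ahead of a process can mean arriving before the tissue can tolerate the treatment, perhaps because it is still dividing.

Day 28 falls in the 20–30-day range where nearly all injected castor seeds abort within 20 days. So my forecast is few seeds or none, and no dependable stearate value.

I'll propose about day 40, when oil synthesis is fastest, with bacteria at an optical density of 0.2 and a second hole for venting. Even then we should lose 50–60%, leaving 16–20 of our 40 fruits to check for silencing. I'll tell the group to compare those with empty-vector fruits injected at the same age, and to expect any rise in stearate to be diluted by oil made beforehand.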